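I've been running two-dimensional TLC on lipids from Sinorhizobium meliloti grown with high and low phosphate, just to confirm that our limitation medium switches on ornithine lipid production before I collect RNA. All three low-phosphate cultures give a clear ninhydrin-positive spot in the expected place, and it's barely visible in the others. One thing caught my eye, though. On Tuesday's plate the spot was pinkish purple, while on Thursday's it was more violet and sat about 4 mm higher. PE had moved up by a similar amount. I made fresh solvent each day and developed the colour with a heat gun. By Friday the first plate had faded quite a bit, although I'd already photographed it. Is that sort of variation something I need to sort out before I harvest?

No, go ahead and harvest. A clear spot in all three low-phosphate cultures, with very little in the controls, is the confirmation you wanted.

Ninhydrin colour ranges from pink to violet depending on heating, spray coverage and residual solvent, and a heat gun never treats two plates quite alike. Small shifts in migration come from humidity, tank saturation and slight differences between solvent batches. Since PE moved by a similar amount, the shift reflects the run rather than a change in your lipid. Fading over a few days is also normal, so your photograph is the record to keep.

If you later want matching plates for a figure, run them on the same day in paper-lined tanks, dry them thoroughly between dimensions, and develop them together in an oven at about 110°C for five to ten minutes.

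For the RNA, use the same medium and timing that gave you these spots, and note the OD of each culture, since the limited cells will slow down earlier. Stabilise the samples immediately with RNAprotect or cold phenol in ethanol. It's also worth freezing a spare pellet from each flask, so you can check the lipids in the very cultures you take RNA from.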